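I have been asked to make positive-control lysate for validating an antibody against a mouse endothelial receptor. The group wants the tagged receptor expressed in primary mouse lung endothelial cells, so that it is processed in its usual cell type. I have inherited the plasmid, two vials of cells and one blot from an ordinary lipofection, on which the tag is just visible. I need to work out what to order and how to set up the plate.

My instinct is to load more plasmid, but delivery may be only half the problem. These cells can sense cytosolic DNA, and signaling through TBK1/IKKε probably damps expression. I'll order MRT67307 to inhibit those kinases.

With 40,000 cells seeded per well of a 24-well plate, 2.5 µg per million comes to only 100 ng. Next day I'll combine that, in 50 µL Opti-MEM with 0.2 µL P3000, with another 50 µL holding 0.75 µL Lipofectamine 3000. After ten minutes, I'll add inhibitor to the complete medium at 5 µM, followed by the complexes.

I must rinse by four hours to spare the cells. What I could easily forget is that the replacement medium needs inhibitor too, or the treatment achieves nothing. It comes off at 24 hours, and I lyse at 48.

Human aortic cells give around four to five times more protein this way, but I can't assume that for mouse lung. I'll first blot a range from zero to 5 µM at 100 and 200 ng, watching cell health. My empty-vector lysate gets the same treatment.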